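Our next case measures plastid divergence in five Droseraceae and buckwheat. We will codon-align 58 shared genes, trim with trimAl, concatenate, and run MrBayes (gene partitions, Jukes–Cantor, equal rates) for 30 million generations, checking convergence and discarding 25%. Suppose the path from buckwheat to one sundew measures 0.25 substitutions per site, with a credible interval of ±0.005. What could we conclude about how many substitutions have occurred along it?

We must first ask what the narrow interval covers: it measures uncertainty assuming that our model is right. In coding genes, synonymous positions change quickly, many others barely change, and transitions are favoured. Jukes–Cantor with equal rates therefore misses repeated substitutions at fast sites, and neither gene partitions nor longer runs fix this. As a rough pairwise guide, 0.25 corresponds to 21% observed differences, which would imply 0.30–0.36 substitutions per site with gamma shapes of 1 to 0.5. That shift dwarfs ±0.005, so we should refit with GTR plus gamma and codon-position partitions. We conclude that 0.25 is probably a substantial underestimate, with the true value above the stated interval.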